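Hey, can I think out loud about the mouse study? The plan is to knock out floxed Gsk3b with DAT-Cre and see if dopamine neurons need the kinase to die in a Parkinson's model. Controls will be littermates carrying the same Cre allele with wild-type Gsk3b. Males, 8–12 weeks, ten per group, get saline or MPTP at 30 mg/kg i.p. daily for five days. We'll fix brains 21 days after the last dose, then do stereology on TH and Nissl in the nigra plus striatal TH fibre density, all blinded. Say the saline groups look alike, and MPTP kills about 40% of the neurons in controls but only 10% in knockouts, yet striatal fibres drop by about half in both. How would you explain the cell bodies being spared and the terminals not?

My first thought is whether the knockouts simply see less toxin. DAT-Cre can lower transporter levels and hence MPP+ uptake, but both groups carry the same allele, so that should cancel. Deleting Gsk3b could itself alter uptake, but a reduction big enough to cut death from 40% to 10% should also spare the terminals, where much of the uptake happens. Their loss is equal and, at half, well short of a floor that could hide a difference.

Could TH staining be misleading me? Nissl counts cover that for the cell bodies. Fibre density could partly reflect reduced TH expression, but three weeks on I'd expect much of the drop to be real, and the saline groups give matching baselines.

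So I'd read this as two compartments degenerating by different routes. Cell bodies die largely through a regulated apoptotic programme that GSK-3β promotes, plausibly through Bax. Terminals concentrate MPP+ and suffer energy failure, dopamine oxidation and local axon destruction, which need not involve the kinase. I'd conclude that GSK-3β is needed for most of the cell death by day 21 but is dispensable for the terminal loss, so the surviving neurons may not preserve striatal function.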